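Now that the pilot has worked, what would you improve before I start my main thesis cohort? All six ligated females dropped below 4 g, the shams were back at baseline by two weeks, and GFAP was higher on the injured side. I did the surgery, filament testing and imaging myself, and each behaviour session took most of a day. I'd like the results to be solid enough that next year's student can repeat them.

Blinding is the main thing I'd add, since you did every step yourself. Have a colleague randomise allocation, recode the rats after surgery and code the slides. Fix imaging settings and regions beforehand, and average GFAP to one value per rat.

Next, split testing into balanced batches of two to three hours at the same time each day, to limit fatigue and circadian drift. Set exclusions and your primary endpoint in advance, and power for a smaller effect than the pilot's, which often means 10 to 12 per group. Include males if your conclusions should cover both sexes.

Shams with bone removed can remain hyperalgesic at two weeks despite normal thresholds, though this varies between labs. If you'll claim recovery, grade responses well above threshold and compare the change with naive rats'.

For next year's student, film the surgery and what counts as a withdrawal, then have someone test a few rats using only your written protocol. Their questions will show what's missing.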